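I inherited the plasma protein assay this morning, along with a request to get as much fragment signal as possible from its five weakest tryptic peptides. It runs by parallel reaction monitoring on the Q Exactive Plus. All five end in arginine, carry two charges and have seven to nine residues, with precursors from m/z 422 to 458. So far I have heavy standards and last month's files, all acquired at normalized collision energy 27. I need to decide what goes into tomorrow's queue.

Short, doubly charged peptides ending in arginine need very little energy to fragment, probably because one proton is free to move and promote cleavage. On this instrument, that usually puts their best direct collision energy at 10-12. For my lightest precursor, the existing setting works out to 27 × (422 ÷ 500) × 0.9, or about 20.5. Trimming a few units would leave me still wasting fragments.

So my queue starts at the floor, direct CE 10, and climbs in twos until the areas are plainly shrinking. I'll trace about ten strong fragments per peptide, plus their sum. I may get nothing but a downhill line. In that case I'll record that the maximum sits at the instrument limit and the real optimum might lie beneath it.

Plasma could spoil my brightest ions, so I'll find a clean quantifier there and let its curve set the energy, while keeping the qualifiers measurable. The 10-12 expectation is thinly supported, and any of my five could differ. Triplicates against the old setting will show what I have actually gained.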